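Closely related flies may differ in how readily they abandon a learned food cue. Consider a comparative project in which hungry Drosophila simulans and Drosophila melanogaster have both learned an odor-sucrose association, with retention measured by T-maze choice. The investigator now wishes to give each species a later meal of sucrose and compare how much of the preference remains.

Serve this meal on dried sucrose paper for five minutes in unscented agar vials resembling the starvation housing, alongside plain-paper controls. Reusing the maze is convenient, but melanogaster retains its preference after sugar there, as it does when a novel odor accompanies the sugar. Both species could then appear inflexible. Housing vials remain effective when training also took place in vials, so contrast with the training setting is not what matters. These conditions are unverified in simulans. Run melanogaster concurrently as a positive control, and compare containers before calling simulans resistant.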